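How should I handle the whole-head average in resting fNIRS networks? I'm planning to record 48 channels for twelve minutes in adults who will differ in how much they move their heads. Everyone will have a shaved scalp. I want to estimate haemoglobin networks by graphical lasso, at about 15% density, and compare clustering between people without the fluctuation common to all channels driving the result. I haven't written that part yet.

Best answer: Hair blocking the light is the usual first worry with fNIRS, but shaved scalps take care of it.

What matters is whether your common fluctuation is dealt with before a sparsity penalty acts or under it. Under it, the terms representing a nuisance compete with everything else to stay in the model, and may be cut back until they remove very little.

That is one proposed account of a pitfall in fMRI. There, giving graphical lasso the global signal as another series leaves graph metrics equally related to motion, while regressing it out beforehand weakens the relationship. Without that regression, motion effects are prominent at around 5–25% density and become scarce only in denser graphs. Neither the range nor the benefit is assured for optical data, but I'd suspect that a 49th channel would let movement masquerade as individual differences in clustering.

I would regress each channel on the whole-head average, including an intercept, and fit the residuals. Keep an unregressed copy, because the average contains brain activity too. Then tune both versions to matched densities from about 2% to 50% and plot the correlation between clustering and an independent movement measure, such as a head-mounted accelerometer. If the fMRI pattern carries over, regression should bring that correlation nearer zero in the sparse graphs.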